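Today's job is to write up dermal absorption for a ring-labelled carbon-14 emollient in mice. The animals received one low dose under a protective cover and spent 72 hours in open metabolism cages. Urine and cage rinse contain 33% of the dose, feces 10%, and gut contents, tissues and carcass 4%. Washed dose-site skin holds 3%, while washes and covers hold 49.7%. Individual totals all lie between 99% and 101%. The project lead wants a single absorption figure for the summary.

Before adding these up, I should consider whether absorbed label could have escaped collection. That happens when animals metabolise the labelled carbon to CO₂ and nobody traps their breath. It can matter in mice given a low skin dose even if rats exhale next to nothing, and neither a ring label nor oral mouse results would exclude it. It would leave a hole in the balance.

Here the absorbed compartments give 33 + 10 + 4 = 47%. Adding the skin, washes and covers brings the total to 99.7%, and every animal is close to that. The missing 0.3% is tiny even against the absorbed portion, which is the comparison that counts. Recovery is essentially complete, so there is no room for a meaningful loss in breath.

The ordinary sum therefore stands, and I have no reason to request a repeat. I will report 47% absorbed over 72 hours at this dose, with another 3% in washed skin as potentially absorbable, and put the total recovery beside it.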